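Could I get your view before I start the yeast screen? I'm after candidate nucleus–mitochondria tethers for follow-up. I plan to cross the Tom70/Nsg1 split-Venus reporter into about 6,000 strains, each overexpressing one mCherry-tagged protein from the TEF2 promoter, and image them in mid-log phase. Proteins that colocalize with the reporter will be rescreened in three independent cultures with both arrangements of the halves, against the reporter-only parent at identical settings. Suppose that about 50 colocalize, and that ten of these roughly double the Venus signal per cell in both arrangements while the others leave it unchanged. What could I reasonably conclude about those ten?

Split Venus lights up when its halves, one on the mitochondrial outer membrane and one on the nuclear envelope, come close enough to fold together. More signal therefore generally means more closely apposed membrane. Once assembled, Venus hardly comes apart, so I do wonder whether the reporter itself could be holding the organelles together.

It may stabilise contacts somewhat, but the parent carries the same reporter, and your doubling is measured on top of that. Swapping the halves also makes a quirk of one particular fusion unlikely. Could mCherry supply the extra stickiness? It is essentially monomeric, and you have a good internal comparison: about forty other proteins bring the same tag, from the same promoter, to the same sites without changing the signal. If the tag or reporter were enough, those should score too. The increase therefore depends on which protein you overexpress, and neither tag gives me a reason to discount it.

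So you could reasonably conclude that these ten localize at or near nucleus–mitochondria contacts and, when overexpressed, reproducibly increase the reporter signal, as expected if they expand those contacts. That makes them good candidate tethers or contact regulators, which is just what the screen is meant to deliver. Which of them physically bridge the membranes, and which are needed at native levels, are questions for the follow-up. I'd run the screen as planned and take all ten forward.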